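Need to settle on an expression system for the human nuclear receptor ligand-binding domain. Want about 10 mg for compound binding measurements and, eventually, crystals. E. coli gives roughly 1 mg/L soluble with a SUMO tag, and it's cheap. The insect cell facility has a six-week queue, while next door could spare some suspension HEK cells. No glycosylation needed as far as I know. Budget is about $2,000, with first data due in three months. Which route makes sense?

Stay with E. coli. Most nuclear receptor ligand-binding domain structures came from bacterial protein, and you don't need glycosylation. Allowing for losses during cleavage and polishing, 15 to 20 L should give you 10 mg in two or three weeks, for several hundred dollars if you already have columns.

First spend a week on small cultures, since yield may improve considerably. Try Terrific Broth with 0.1 to 0.2 mM IPTG overnight at 16 to 18 °C, with and without a known ligand at 10 to 50 µM. Ligand often helps these domains fold, but a tight binder is hard to remove, so make apo protein for binding measurements and a separate liganded batch for crystals. Compare your construct boundaries with published structures of the receptor or its closest relative, too.

Purify by nickel affinity, assuming a His-SUMO tag, followed by Ulp1 cleavage, a second nickel pass and gel filtration. A good starting buffer is 20 mM HEPES pH 7.5, 200 mM NaCl, 10% glycerol and 1 mM TCEP. Take 2 L all the way through before scaling up, because SUMO can keep misfolded protein soluble. You want a symmetrical peak clear of the void volume and a thermal shift with a known ligand. Some receptors carry bacterial lipids in the pocket, so check by mass spectrometry if binding seems weak.

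If the protein precipitates after cleavage, try coexpressing a coactivator fragment, or the RXR domain if yours partners with it. For agonist crystals, a roughly threefold excess of coactivator peptide often helps.

Insect cells are the better fallback if it remains aggregated or inactive, which is more likely with Hsp90-dependent steroid receptors. Join the queue now if you can cancel freely, so the pilot result arrives before your slot. I'd use the HEK cells only for a quick rescue at binding-assay scale, as medium and transfection for 10 mg could consume much of your budget.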